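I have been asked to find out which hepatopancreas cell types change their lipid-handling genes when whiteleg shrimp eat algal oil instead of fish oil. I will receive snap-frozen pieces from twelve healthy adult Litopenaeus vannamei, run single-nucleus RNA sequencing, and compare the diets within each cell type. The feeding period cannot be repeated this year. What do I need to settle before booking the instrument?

Every comparison depends on recovering usable nuclei. I would normally reach for Tween-20, but bench experience with this frozen tissue is that those preparations come out too degraded, while mincing without detergent gives smooth, round nuclei. Handling or digestive enzymes could be the real culprit, so I also need speed and cold.

I will drop 10–50 mg straight from dry ice into 1 mL of ice-cold, detergent-free salt buffer with BSA. After one minute with spring scissors, I will pipette for 30 seconds each with a P1000 and a P200, then strain at 40 and 20 µm. I will wash with RNase inhibitor present, spin at 500 g for five minutes at 4°C, and inspect with trypan blue.

These animals are irreplaceable, so I will first split spare tissue from three shrimp, with and without 0.03% Tween-20, and count intact nuclei per milligram. Detergent stays out unless it does at least as well. Since handsome nuclei can still fail, I will check RNA quality and book a small sequencing run first, keeping backup pieces frozen.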